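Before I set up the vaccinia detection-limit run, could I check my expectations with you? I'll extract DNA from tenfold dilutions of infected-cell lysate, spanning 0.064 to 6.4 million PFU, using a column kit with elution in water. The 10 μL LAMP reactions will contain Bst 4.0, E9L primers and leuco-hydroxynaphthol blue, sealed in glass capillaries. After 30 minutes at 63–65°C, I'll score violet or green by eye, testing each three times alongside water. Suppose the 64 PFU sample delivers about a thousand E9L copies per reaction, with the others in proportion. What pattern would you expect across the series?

The dye follows free magnesium, which falls as amplification releases pyrophosphate, so I'm asking whether colour could part company with amplification here. A LAMP reaction that takes off makes millimolar pyrophosphate, enough for a clear change largely regardless of starting copy number. Could the sample shift the colour itself? That would take appreciable chelator or magnesium, and you're adding column-purified DNA in water. Sealing prevents evaporation too, so the colour should be a fair readout.

That leaves copy number. Your 6.4, 0.64 and 0.064 PFU samples deliver about 100, 10 and 1 copies per reaction. I'd expect three greens out of three from 64 PFU up to 6.4 million, and very probably at 6.4 PFU too. Ten copies is borderline for 30 minutes, so 0.64 PFU may give mixed replicates. At one copy, about 37% of reactions get no template and the rest will often fail to take off, so expect mostly or entirely violet. Water should stay violet.

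Your lowest consistently positive level will probably be around 6.4 PFU, possibly 0.64.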